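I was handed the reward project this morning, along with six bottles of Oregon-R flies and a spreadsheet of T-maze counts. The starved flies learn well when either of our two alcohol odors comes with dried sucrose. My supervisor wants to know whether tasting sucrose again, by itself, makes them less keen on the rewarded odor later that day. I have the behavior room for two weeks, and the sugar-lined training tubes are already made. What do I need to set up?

I should give the second helping of sucrose in agar vials like the ones the flies starve in, with no odor added. Those ready-made tubes are tempting, but sugar in the maze leaves the preference standing, and I could spend both weeks earning a misleading negative. A novel odor shields the memory even in a vial, so I will prepare everything away from the odorant bench.

Could I use any place other than the maze? I can't assume so. Vials also work when training takes place in vials, which means a change of scene isn't the explanation. Nobody knows which feature counts, so I'll copy the housing closely.

That means 25 ml vials with 3 ml of 1% agar and a strip of filter paper, used before and after training, with the room near 23°C and 60% humidity. Treatment vials get a lining of dried sucrose paper, and control vials get plain paper. I must stick with sucrose, as arabinose or fly food won't do it.

If I train at nine, I tip both groups into their lined vials at noon for five minutes, working side by side and alternating the order between runs. They then rest on sugar-free agar until the maze test at three.

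My score is the rewarded-side count minus the other-side count, over the total. Two sets trained with opposite odors average into one replicate, and I need ten or more per condition. The handled controls have to remember, or the comparison tells me nothing.

Someone will ask whether the flies are simply full. I'll include five minutes on ordinary food and, separately, sucrose three hours before training, expecting normal scores from both.

All this rests on one lab's work with sucrose over roughly a day. If nothing changes, I'll inspect the vials and hunt for stray smells first. If scores fall, I'll write "reduced expression," since mushroom body output neurons can retain a learned response.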